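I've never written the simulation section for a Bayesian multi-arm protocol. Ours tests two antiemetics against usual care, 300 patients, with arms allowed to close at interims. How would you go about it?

I'd write it so another statistician could rebuild the simulation, covering design, scenarios, methods and results in that order.

First specify the endpoint, model, priors, allocation and decision rules. A reasonable start is complete response with Beta(1,1) priors, equal allocation and looks at 150 and 225 outcomes. Close an antiemetic if its probability of beating usual care falls below 0.20, and declare final success above about 0.985. Keep usual care open, stop if both drugs close, and say whether freed places are reallocated. If recruitment outpaces follow-up, use one interim.

Simulate neither drug working, one working, both working, a marginal benefit and harm, varying the control rate, recruitment and missingness. Run 10,000 trials per scenario, tune the success threshold to your error target (commonly 2.5% one-sided across both comparisons), then confirm with fresh seeds. Include a version that ignores futility stops if they are nonbinding. If you close arms by expected loss instead, false positives can rise even with the total fixed, probably because an arm can close on a lucky estimate and still win. In that case, delay the first look until error meets your target, then tune any early stopping.

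Report false positive rate, power, each arm's closure probability, expected sample size and bias, with Monte Carlo errors, alongside a fixed design. The R package adaptr handles much of this, while FACTS is a commercial alternative. The FDA's adaptive designs guidance makes a useful checklist.

Check power before drafting. With 100 per arm, you have roughly 80% power only for improvements of about 20 percentage points from a 50% control rate.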